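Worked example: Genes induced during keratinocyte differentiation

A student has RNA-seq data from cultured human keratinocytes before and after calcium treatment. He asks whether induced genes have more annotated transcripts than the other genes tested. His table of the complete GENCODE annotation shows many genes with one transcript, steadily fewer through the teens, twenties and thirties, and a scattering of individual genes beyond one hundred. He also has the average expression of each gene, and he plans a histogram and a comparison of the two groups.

The usual approach takes each transcript count at face value, and its weakness is that some automated annotations may keep only a fixed number per gene. The distribution then ends abruptly, often with a pile of genes at the last value. That value means "at least this many", and such genes must be reported separately or left out of every group's mean.

The student's table shows no such ending. It covers the whole annotation, declines gradually and finishes in isolated large values. There is no ceiling to allow for, and discarding the highest counts would only throw away information.

He should therefore proceed with all tested genes. He plots the full range, using a logarithmic axis if it helps, and reports each group's mean and median. For the comparison, he divides genes into expression bins and obtains a Wilcoxon P value by shuffling the induced and other labels within bins. This allows for the tendency of well-expressed genes to be more thoroughly annotated. His conclusion concerns annotated transcripts, which need not all be made in keratinocytes.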